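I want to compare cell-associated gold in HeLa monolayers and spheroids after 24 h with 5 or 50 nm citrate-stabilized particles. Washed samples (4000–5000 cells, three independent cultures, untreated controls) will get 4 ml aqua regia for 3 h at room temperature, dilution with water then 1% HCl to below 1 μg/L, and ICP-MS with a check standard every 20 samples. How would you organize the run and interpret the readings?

The first thing I'd consider is carryover, because gold sticks to tubing and spray chambers and bleeds into later samples. Your HCl helps by keeping it as soluble chloride complexes, and staying below 1 μg/L limits the loading. For illustration, 1% carryover from 1 μg/L adds 0.01 μg/L, which is trivial at 0.5 but serious at 0.02. It therefore mainly threatens your lowest readings, and blanks will reveal it better than check standards.

Sensitivity should be adequate despite the small samples. At a final volume of 100 ml, 1 pg per cell in 4500 cells gives 0.045 μg/L, normally well within reach. Three hours in fresh aqua regia should dissolve either particle size.

Particles adsorbed to culture plastic could rival such small cellular amounts, so transfer the washed cells to clean vessels before digestion.

I'd go ahead, starting with acid blanks and ascending, acid-matched standards from roughly 0.005 to 1 μg/L, with iridium or bismuth as an internal standard. Rinse back to baseline, then run digestion blanks, untreated controls and treated samples, with each culture forming a block containing all four conditions. Rinse with HCl between samples, and read a blank after check standards and high samples. If gold lingers, add thiourea to the rinse and repeat the affected readings. Include cells spiked with each particle size to confirm recovery. Subtract the digestion blank, multiply by the effective final volume, and divide by cell counts from parallel cultures at harvest, reporting anything below quantification as such. Give both mass and particle equivalents per cell, since a 50 nm particle weighs about 1.3 fg, a thousand times more than a 5 nm one. The readings include surface-bound and internalized gold, and spheroid values also include particles trapped between cells. A lower spheroid average may simply reflect limited access to the core.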